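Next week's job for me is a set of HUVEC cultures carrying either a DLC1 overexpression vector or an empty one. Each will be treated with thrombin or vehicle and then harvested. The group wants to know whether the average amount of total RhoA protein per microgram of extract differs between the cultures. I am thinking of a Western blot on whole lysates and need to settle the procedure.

Lysates would worry me if I were testing inhibition of Rho, since a pull-down misses DLC1's block of the basal thrombin response in HUVECs. But I am being asked for average protein abundance, which is exactly what a whole-lysate blot measures.

I will load equal protein from independent cultures, probe for RhoA and confirm DLC1 overexpression. Keeping the bands within the linear range, I will normalize to a total-protein stain and compare the groups. No live imaging is needed, so I am going ahead with the blot.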